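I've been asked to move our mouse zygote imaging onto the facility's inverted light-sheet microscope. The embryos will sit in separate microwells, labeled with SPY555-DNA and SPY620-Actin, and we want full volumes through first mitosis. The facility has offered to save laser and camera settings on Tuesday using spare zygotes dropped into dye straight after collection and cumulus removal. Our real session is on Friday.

Changing the optics won't change how much dye gets into an embryo. Those spares would be stained inside the zona pellucida, and even these small probes reportedly label zygotes much more strongly once it is off. Compensating with laser power would waste the gentleness we want from the light sheet.

So Friday's embryos should be zona-free, and Tuesday's must match. Otherwise I could save settings that saturate the camera at metaphase.

On both days I'll use acid Tyrode's just until I see the zona vanish, followed promptly by several gentle KSOM rinses. Labeling takes an hour and a half at 37°C in humidified 5% CO₂, in 500 µL KSOM with no overlay (DNA probe 1:1,000, actin probe 1:2,000). The wells get medium with both at 1:1,500, and oil goes on after loading.

I'm relying on one group's unquantified observation, so on Tuesday I'll also measure intact siblings under the same unsaturated conditions and compare background-corrected signals. I'll culture undyed embryos, stripped and intact, as references for normal cleavage.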